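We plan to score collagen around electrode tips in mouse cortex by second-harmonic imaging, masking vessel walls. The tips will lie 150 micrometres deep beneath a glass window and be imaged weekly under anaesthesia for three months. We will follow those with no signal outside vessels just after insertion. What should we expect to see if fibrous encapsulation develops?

Whenever one signal defines a tissue, ask what else could produce it, because that will be counted too. Normal pia contains fibrillar collagen, and on an explanted array it can cover the tips after being pulled off during removal. Recognising it takes a vessel match to a pre-implant photograph, followed by recordings to judge whether the tips had penetrated.

For pia to be mistaken for growth, though, it must either be at the tip from the start or be carried there later. Your tips begin without signal, and you will image them where they sit, with no withdrawal.

If fibrous encapsulation develops, expect collagen signal to appear around the tips and persist or thicken over successive sessions. I can't predict how much. Mask the vessels as planned, and score the increase as fibrosis formed in vivo.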